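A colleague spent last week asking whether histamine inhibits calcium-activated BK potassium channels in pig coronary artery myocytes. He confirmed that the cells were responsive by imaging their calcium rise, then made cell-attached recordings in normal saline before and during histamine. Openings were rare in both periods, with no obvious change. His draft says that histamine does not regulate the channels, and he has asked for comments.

The recordings cannot support that conclusion yet. The calcium rise that showed the cells were responsive also activates BK channels, so it could cancel an inhibitory signal. A nearly silent baseline makes any decrease harder still to see.

He should repeat the experiment with calcium already elevated. After sealing in saline with 1.8 mM CaCl2, he should apply 1 µM ionomycin, record until consecutive stretches give similar activity, and then introduce histamine without withdrawing the ionophore. This gives him openings to suppress and should leave histamine unable to add more calcium. Dividing the mean number of open channels during histamine by that on the ionomycin plateau, then subtracting from one, gives the fraction inhibited.

Chelation or store depletion would be a risky substitute, since inhibition might run through a calcium-dependent enzyme such as cytosolic phospholipase A2.

Experience with this design is narrow, so he should repeat his imaging under ionomycin to exclude an additional rise. He should also measure rundown with vehicle and watch single-channel amplitude for voltage changes. A decrease would establish that histamine can inhibit the channels, though not how strongly it normally does.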